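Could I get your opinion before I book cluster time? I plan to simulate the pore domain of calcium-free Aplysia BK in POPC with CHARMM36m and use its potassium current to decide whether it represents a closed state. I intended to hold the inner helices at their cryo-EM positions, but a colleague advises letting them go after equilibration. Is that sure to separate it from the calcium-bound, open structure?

Yes, for this pore and force field the separation is established. With its inner-helix backbone held, the calcium-free structure conducts like an open channel. Once freed, the helices draw slightly together and turn hydrophobic side chains inward, most cavity water leaves, and the current drops to roughly a tenth. The freed open structure goes on conducting.

Give both structures the same treatment:

1. Hold the backbone for the first 50 ns only. This choice decides your result.
2. Continue for 200 ns with no restraints and no voltage, accepting about 0.2 nm RMSD from the cryo-EM model.
3. Run ten unrestrained replicas of at least 0.5 µs at 300 mV in 1 M potassium, recording current and cavity water.

Throughout, place dummy atoms in the cavity that weakly repel only lipid tail carbons, since stray lipids can dry even an open pore.

Whether the real channel shuts by drying remains unproven, as the force field or absent sensors might cause the compaction. Base your assignment on the unrestrained current relative to the open control.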